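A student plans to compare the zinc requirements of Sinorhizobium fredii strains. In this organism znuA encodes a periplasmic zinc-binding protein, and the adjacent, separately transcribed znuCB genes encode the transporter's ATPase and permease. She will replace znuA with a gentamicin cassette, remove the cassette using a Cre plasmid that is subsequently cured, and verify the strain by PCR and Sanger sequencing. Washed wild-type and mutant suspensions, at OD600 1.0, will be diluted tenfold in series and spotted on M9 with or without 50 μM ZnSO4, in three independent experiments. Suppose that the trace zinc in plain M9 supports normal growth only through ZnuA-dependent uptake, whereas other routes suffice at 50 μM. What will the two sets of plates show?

I first wonder whether the deletion could disturb the neighbouring transporter genes. They are transcribed separately and the cassette is removed, so polarity is unlikely. Clipping their promoter would require a poorly placed deletion boundary, which sequencing would reveal. Even then, the same uptake system would be disabled, and the other routes would still work at high zinc.

Could carried-over zinc hide the defect? Washing removes the old medium, but internal stores might support a few divisions. That could give a haze in the densest spots, where there are already many cells. A single cell needs roughly twenty doublings to make a visible colony, however, so stores cannot rescue the dilute spots. Zinc contamination of the medium is already covered by the premise that its trace level requires ZnuA.

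I therefore expect the wild type to grow well through the dilution series on plain M9, while the mutant grows poorly, with faint growth in the densest spots and tiny or absent colonies further along. With 50 μM ZnSO4, the mutant should recover to about wild-type growth, with both reaching similar final dilutions. That pattern would show that ZnuA is needed when zinc is scarce and is dispensable when it is plentiful.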